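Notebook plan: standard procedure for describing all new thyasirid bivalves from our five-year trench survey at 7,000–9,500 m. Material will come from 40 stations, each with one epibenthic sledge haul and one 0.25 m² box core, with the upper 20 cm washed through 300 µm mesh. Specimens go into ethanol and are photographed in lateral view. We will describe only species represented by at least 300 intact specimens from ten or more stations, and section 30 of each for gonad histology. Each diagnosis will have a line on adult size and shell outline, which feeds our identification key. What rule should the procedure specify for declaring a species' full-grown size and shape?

With 300 shells and 30 sectioned gonads, we could easily produce a convincing adult size, so we should ask what each step selects for. The 300 µm mesh loses only the smallest juveniles, which leaves the upper sizes alone. Ethanol shrinks tissue and makes mediocre sections, but ripe gametes should remain recognisable and shell dimensions will hardly change. Lateral photographs miss inflation, yet capture the outline our key needs.

The gear matters more. A sledge skims the surface, while thyasirids burrow, and larger ones can sit deeper. Twenty centimetres should contain most small species, but our cores total only ten square metres. Sparse, large animals could escape both devices, and ten stations would simply repeat that bias. Requiring intact shells adds another filter, because a large, thin shell broken during recovery may be our only evidence of further growth.

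Would histology rescue us? It tells us that an animal can reproduce, but bivalves commonly keep growing long afterwards, and their proportions and posterior folds can change as they do. We could therefore hold hundreds of ripe specimens without having the final form. A levelling off in our maximum lengths would not settle it either, since mortality or gear selection can produce that too. If we made such a ceiling diagnostic, a larger individual could fail the key and be named as another species.

We should declare no full-grown size or shape. Each diagnosis should give the smallest histologically mature length, the largest observed length (including identifiable broken or empty shells), and the outline over a stated length range. The key should apply outlines only within those ranges and never exclude a species for being larger. We can be confident that maturity does not establish final size, while missing larger forms remains an unproven risk.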